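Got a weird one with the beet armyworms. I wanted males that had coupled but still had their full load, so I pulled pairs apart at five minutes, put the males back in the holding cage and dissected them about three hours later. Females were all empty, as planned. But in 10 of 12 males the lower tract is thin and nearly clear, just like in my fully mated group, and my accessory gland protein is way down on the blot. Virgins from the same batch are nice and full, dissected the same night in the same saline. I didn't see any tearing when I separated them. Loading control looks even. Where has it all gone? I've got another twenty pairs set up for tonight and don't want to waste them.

Most likely it went into spermatophores that the males finished after you separated them. By five minutes into mating, a beet armyworm male has started the process, and he goes on to complete the spermatophore outside the female. That explains both empty females and spent males, so check the holding cage for spermatophores. For a full load, process the males immediately.

They could also have remated, if there were any females in the cage. Your full virgins and even loading control argue against a dissection or blotting problem.

I'd use tonight's pairs like this:

1. Separate eight at five minutes and freeze or dissect the males immediately. These are your best chance of coupled males with a full load. Keep the entire tract, including the lowest duct, because material may already have moved out of the glands.
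2. Separate four at about one minute and process them immediately, in case five minutes is already too late.
3. Separate six at five minutes and hold each male alone for three hours in a clean cup lined with dark paper. Check the cup and his genitalia regularly for a spermatophore, freeze it promptly once complete, and blot it. Look for smaller bands too, since the male's own proteases may cleave your protein.
4. Let two mate fully, and take a few virgins alongside for comparison. Check all the partners' bursae, and blot their contents, since fluid transfer is easy to miss by eye.

If the immediate males are full and the isolated ones are empty, the loss happens after separation, and spermatophores in the cups would confirm the route. If the isolated males stay full, suspect remating in the cage. If even the immediate males are depleted, use the one-minute group.

Should you need males alive and full hours later, separating them at five minutes won't do it. In that case, use males that have courted a calling female behind mesh, bearing in mind that this controls for courtship but not coupling.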